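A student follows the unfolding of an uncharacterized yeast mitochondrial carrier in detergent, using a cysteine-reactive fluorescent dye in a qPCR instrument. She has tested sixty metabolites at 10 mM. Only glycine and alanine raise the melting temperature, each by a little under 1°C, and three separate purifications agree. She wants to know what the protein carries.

**1. Do these data show recognition of small amino acids?**

No. Even at 10 mM, glycine and alanine can add roughly 0.5–1°C to carriers that transport something else. Replication shows only that the shift is real. Similar compounds can share a nonspecific effect, and they can lead an otherwise negative screen that lacks the true substrate.

**2. Which experiment would test recognition?**

She should vary the protein. She can melt her target alongside the phosphate, ADP/ATP and oxoglutarate carriers with each hit at 0, 10 and 50 mM, matching buffer, detergent and lipid. For each protein, ΔTm = Tm(with compound) − Tm(without compound), with errors from independent preparations. Titrating the target alone would not help, because nonspecific shifts also grow with dose.

**3. How should she interpret the outcome?**

Similar shifts across carriers mean she has no convincing candidate and needs a broader library. A shift confined to her target, or well above the others, merits a liposome transport assay. The effect is known from only a few carriers, so her own controls must set the background.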